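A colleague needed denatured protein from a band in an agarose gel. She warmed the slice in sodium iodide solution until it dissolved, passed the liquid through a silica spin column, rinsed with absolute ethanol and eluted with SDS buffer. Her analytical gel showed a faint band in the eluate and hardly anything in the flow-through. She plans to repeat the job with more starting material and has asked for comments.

Loading more would leave the likely fault in place. With so little flowing through, her protein probably bound and never came off, perhaps because it oxidized and crosslinked while hot. She should mix the next slice with NaI and NaCl to final concentrations of 5 M and 1 M, add fresh β-mercaptoethanol to about 1%, and only then warm it. Saving the reductant for elution will not rescue the yield. The explanation is inferred, so she should confirm the benefit on equal slices melted with and without reductant.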